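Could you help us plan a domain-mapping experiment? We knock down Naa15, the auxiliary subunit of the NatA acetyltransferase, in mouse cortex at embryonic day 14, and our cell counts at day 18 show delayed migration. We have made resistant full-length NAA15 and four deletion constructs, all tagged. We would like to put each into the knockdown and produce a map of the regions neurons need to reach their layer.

Make one more construct, expressing the catalytic partner NAA10 from the same promoter. Your map depends on a working full-length rescue, and NAA15 alone may not provide one. Endogenous NAA10, though untargeted, may be insufficient to pair with it. That failure would neither prove an off-target effect nor tell you anything about domains.

Start by comparing non-targeting controls with knockdowns given empty vector, full-length NAA15, NAA10, or both. Include NAA10 and the pair on a normal background to check for effects of excess protein. The evidence for needing both comes from another enzyme, so let this pilot decide.

If only the pair restores positioning, fix the NAA10 dose and select the least NAA15 that brings day 18 counts to control levels. Then run the deletions with NAA10 in every mixture, using the tags to match protein levels.

Finally, measure each deletion's solubility and NAA10 binding. A construct that fails may simply be unable to assemble, while one that succeeds may have a stability defect hidden by abundant partner.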